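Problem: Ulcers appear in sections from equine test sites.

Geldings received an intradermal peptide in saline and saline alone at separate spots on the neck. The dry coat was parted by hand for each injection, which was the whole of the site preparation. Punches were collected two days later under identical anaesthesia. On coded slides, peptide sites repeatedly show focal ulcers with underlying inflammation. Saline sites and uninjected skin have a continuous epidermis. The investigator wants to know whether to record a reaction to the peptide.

Likely cause: The peptide is injuring the skin.

Alternative to consider: When horse skin has been shaved and scrubbed with antiseptic, microscopic ulcers and inflammation can be present several days later beneath a surface that looks healthy. Such injury also affects control sites and can obscure what a treatment does. These geldings only had their hair parted, so there was no razor or scrub to cause it. The continuous epidermis in both kinds of control agrees with that history.

Action: Proceed with the ordinary comparison against saline.

1. Keep the slides coded while grading the epidermis and the two dermal layers separately.
2. Decode them and compare peptide and saline sites from the same gelding. Saline accounts for the needle, the vehicle and the injected volume.
3. Record the excess ulceration as a local reaction to the peptide at this dose and sampling time, giving its extent and the number of animals affected.

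There is no reason to discount these lesions as background or to repeat the work with a different skin preparation.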